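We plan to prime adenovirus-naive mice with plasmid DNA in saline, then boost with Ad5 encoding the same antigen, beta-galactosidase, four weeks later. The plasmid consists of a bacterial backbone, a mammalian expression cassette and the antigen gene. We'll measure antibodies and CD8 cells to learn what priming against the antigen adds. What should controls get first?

A mock prime calls for care when it can immunize against the vehicle used for the boost. Empty Ad5 given before an Ad5 vaccine usually depresses a mouse's antibody and CD8 responses, so the real prime looks better than it is. Outcomes differ by lab, and in that design you would check against animals given buffer first.

That interference requires an earlier meeting with adenoviral proteins, however, and your plasmid neither contains nor encodes any. Every mouse will first meet Ad5 at the boost.

Use the ordinary control, which is the same plasmid without the antigen gene. Match the DNA mass, route and day, give both groups the same boost, and compare their responses directly.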